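A current reversing at the wrong voltage is easily dismissed as not being a proton current. In very small tumour-derived immune cells, however, ordinary electrical leak shifts that voltage even when the channel is real.

Likewise, Listeria surveys that demand DNA patterns from two enzymes omit clones for which one enzyme yields nothing, including long-term factory residents. Each checklist shuts out a particular class of authentic cases.

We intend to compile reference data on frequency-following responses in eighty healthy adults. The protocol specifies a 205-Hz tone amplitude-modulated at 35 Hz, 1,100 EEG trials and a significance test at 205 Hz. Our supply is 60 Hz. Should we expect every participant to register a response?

Here the checklist demands a carrier peak in place of a reversal voltage or second pattern. The class at risk is the small minority of healthy listeners detectable only at a sideband, so our reference data would probably overstate nonresponse. Unlike the enzyme failure, a missing peak isn't known to be a stable trait, and shouldn't define a type of listener.

1. Calculate the sidebands, 170 and 240 Hz, and reject 240 Hz as a mains harmonic.
2. Measure everyone's power at 170 and 205 Hz relative to the mean of 20 adjacent noise bins.
3. Count either ratio above 4.05 as a response, and examine both before reporting a non-detection.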